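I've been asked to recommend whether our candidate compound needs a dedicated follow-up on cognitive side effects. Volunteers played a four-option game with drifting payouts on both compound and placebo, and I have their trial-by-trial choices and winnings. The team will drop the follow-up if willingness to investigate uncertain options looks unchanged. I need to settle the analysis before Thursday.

I should model a fading trace of all past choices before advising anyone. With only a previous-choice bonus, reduced perseveration could hide reduced exploration and falsely reassure us.

Each option's H starts the session at zero, then moves a fraction α toward one when picked and toward zero otherwise. Choice follows softmax[β(μ + φU + ρH)], with Kalman means μ and U counting distinct alternatives picked since that option. I'll estimate hierarchical compound shifts on β, φ, ρ and logit α.

Evidence for masking is limited, so I'll also try α = 1 and Kalman uncertainty. A wide interval on φ's shift won't justify cancelling.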